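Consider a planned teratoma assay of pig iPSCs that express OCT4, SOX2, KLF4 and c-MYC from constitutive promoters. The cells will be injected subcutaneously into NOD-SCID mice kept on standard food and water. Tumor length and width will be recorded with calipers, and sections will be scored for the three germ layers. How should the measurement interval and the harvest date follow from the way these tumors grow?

Each caliper reading reflects the cells added by division, less those lost, plus any matrix and cyst fluid. Estimate volume as V = length × width² / 2. Between readings taken t days apart, the net growth rate is r = ln(V₂/V₁) / t. While r is positive, waiting yields more tissue and gives it longer to mature.

Closely spaced readings become valuable when a step in the protocol could abruptly make r negative. Stopping doxycycline can do that to grafts of pig iPSCs that depend on it, although the evidence goes no further than anecdotes about one line. Such grafts call for daily readings after withdrawal, and collection within about a week if they shrink.

Here the factors run from constitutive promoters. There is no inducer to remove, so the schedule contains no such turning point, and the ordinary reasoning applies.

Measure once or twice a week, more often as tumors near the approved size limit. Let them develop for weeks to months, harvest at the planned date or humane endpoint, and score the germ layers as usual.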